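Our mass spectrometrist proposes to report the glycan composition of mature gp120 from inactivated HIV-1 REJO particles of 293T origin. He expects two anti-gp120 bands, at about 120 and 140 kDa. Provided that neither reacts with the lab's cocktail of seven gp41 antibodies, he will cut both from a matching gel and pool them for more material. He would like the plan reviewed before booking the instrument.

Pooling could put precursor glycans into a profile labeled gp120. With this strain and cell line, the cocktail reacts well with free gp41 and with neither large band, but the gp41 antibody 2F5 reacts faintly with the upper one. That band likely includes uncleaved gp160, in an unsettled proportion, so passing the cocktail test does not justify combining the slices. He should probe a companion blot with 2F5 at 2 µg/ml, analyze the slices separately, and keep the upper slice out of the mature gp120 profile.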